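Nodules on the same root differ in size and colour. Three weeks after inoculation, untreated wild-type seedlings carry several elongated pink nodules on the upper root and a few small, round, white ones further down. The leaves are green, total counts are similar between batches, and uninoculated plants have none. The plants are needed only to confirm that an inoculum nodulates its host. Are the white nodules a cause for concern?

No, that is a normal pattern at three weeks, and your inoculum has passed the test.

Rhizobia infect the young region just behind the growing root tip, so the nodules on the upper root are generally the oldest. Those lower down formed later and are most likely just immature. In legumes with elongated nodules, they start out round and white, then lengthen and turn pink as leghaemoglobin accumulates. Some may stay small because the plant already has enough nitrogen.

The pink nodules and green leaves are good signs that the plants are fixing nitrogen, while the bare uninoculated roots point to your inoculum as the source. White nodules would only be a concern if they made up most of the total after four or five weeks, particularly on yellow, stunted plants.

You can score the plants now. Record pink and white nodules separately, and photograph a washed root beside an uninoculated one as a reference for future batches. If you slice open a large nodule to show the pink interior, do it while the root is fresh, as the colour fades after harvest. There is no need for a fixation assay or a longer run before using the inoculum.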